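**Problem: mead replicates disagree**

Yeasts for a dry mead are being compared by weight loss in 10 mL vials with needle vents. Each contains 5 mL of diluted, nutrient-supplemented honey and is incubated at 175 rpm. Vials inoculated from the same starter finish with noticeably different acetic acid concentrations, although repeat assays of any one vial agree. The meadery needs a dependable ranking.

Most people would improve the mixing, perhaps by dropping to 3 mL. In grape must, that raises acetic acid and acetaldehyde far beyond normal wine, although average CO2 release still mirrors bigger shaken vessels. Shaking itself adds scatter, probably through oxygen, even at 5 mL, where it usually reduces acetic acid.

Keep 5 mL and stop the shaker. Evidence from different labs conflicts, and honey may behave differently, so test four yeasts in six vials each, still and shaken. Favour the lower standard deviations relative to the means, and check both compounds against sound mead.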